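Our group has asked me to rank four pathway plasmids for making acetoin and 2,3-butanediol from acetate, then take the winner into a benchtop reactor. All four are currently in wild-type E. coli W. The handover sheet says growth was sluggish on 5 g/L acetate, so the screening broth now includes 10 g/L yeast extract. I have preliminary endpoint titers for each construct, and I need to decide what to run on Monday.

Cells can make these diols from yeast extract while acetate contributes next to nothing. The titers I have may therefore rank the plasmids by how well they use extract. Acetate-free partners would tell me so, but would leave me comparing four tiny remainders. I need conditions in which there is real conversion to rank.

Monday's medium will be defined: mineral salts with ample buffer, trace metals, 5 g/L acetate and one initial charge of aspartate at 0.88 g/L. Each litre also gets 7.5 mg nicotinic acid, 6.8 mg pantothenate, 4.5 mg thiamine, 1.75 mg pyridoxine, 0.53 mg riboflavin, 75 µg biotin and 50 µg folate.

Meanwhile, I'll move the plasmids into an ldhA adhE double knockout and compare it with the wild type. Plenty of oxygen is no reason to skip this, as the knockout may still be the better producer.

Every culture starts from washed cells at OD600 0.5, grows at 30°C and has a twin without acetate. Using one construct, I'll step aspartate from nothing to twice the recipe in each host and take the minimum that holds net diols steady. Extra aspartate ought to raise both twins equally, and production ought to outlast the aspartate. The support for this approach is limited and indirect, so I'll verify both.

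Then I can score each plasmid, counting acetoin and butanediol together:

Net yield = (diols in the acetate culture − diols in its twin) / acetate consumed.

The winner gets two passages in production medium and enters the reactor during exponential growth. I'll keep pH near 7 and restore acetate to 4 g/L in pulses, with no further aspartate. The vitamins stay even if they look dispensable in flasks, because a reactor can lose about half its yield without them. Something near 0.08 g/g would be a realistic outcome.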